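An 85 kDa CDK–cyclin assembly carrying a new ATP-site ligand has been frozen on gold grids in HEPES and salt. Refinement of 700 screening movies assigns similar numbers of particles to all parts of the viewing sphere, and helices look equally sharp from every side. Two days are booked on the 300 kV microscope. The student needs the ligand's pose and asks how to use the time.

Collect untilted data from the screened grid. Every particle contributes a Fourier slice perpendicular to its viewing direction. When small kinase complexes settle on one face, probably at the air–water interface, those slices coincide and leave gaps. That is when refreezing with a lysine-rich peptide is worthwhile.

Here the refined directions already populate the whole sphere, so the slices fill Fourier space, as the uniformly sharp helices confirm. What remains is noise, which falls as more particles are averaged. Both days should therefore go to recording movies.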